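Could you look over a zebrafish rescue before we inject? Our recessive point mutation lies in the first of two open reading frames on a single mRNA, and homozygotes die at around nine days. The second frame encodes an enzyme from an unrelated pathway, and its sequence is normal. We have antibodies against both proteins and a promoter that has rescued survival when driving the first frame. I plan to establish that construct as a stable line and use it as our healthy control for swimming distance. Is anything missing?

I would include the second reading frame. Both proteins depend on the RNA that carries your mutation, so a change in its stability or translation could lower both, however unrelated their jobs are. Normal sequence does not establish normal expression, and a fish can have enough enzyme to live but too little to swim well. The evidence I am drawing on is limited to one fly allele, with no established mechanism, so check your fish as follows.

1. Build the main construct with both frames intact in their natural arrangement, behind your working promoter. Keep the single-frame construct as a diagnostic comparison.

2. Collect genotyped wild-type siblings, unrescued mutants and mutants carrying each construct. Sample them all at one age, such as five days, before the mutants decline, and use several independent clutches.

3. Blot for the enzyme within the linear range of detection. Calculate relative abundance as (enzyme signal / loading signal in the sample) / (enzyme signal / loading signal in wild type).

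4. Compare the groups. If abundance is low in mutants, stays low with the first frame alone and recovers with both, the allele affects both products. If mutants and single-frame rescues are reliably near 1, the enzyme is spared and your original design is appropriate.

5. Look for any defects associated with loss of the enzyme. Record every larva before removing malformed ones from the tracking plates, or you will select away the signs of incomplete rescue.

6. Measure swimming against background-matched wild type. Normal protein levels alone do not validate a behavioral control.

7. Check for harm from excess protein by comparing wild-type fish with zero, one and two transgene copies, using controls matched for insertion site.

Adopt the line once protein, morphology and swimming all hold up. A control that already swims poorly will make impaired experimental fish look closer to normal than they are.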